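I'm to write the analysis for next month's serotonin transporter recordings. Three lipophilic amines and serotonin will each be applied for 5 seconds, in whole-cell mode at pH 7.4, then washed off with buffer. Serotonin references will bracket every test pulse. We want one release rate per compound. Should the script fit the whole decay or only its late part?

Rundown is what everyone will ask about, but the bracketing references will reveal it. My difficulty is that either fit assumes no new binding after the wash starts. A substance that slips across membranes breaks that assumption, because the loaded cell keeps dosing its own surface.

With our amines, the late decay could mostly reflect neutral base leaking out and restarting transport. Either window would then underestimate release rates, the late one especially. Other groups' results don't all agree, so our recordings must include the check.

I'll ask for pH 5.5 throughout, references included, to cut the neutral fraction about 80-fold. Since buffer tails can mislead even then, I also need sweeps that pass from five to ten times Km directly into 100 µM cocaine at pH 5.5, within 100 ms. The script will fit single exponentials to those whole decays and display the buffer rates beside them. Where cocaine brings an amine all the way to serotonin's rate, about 3 s⁻¹, it will label the extra slowness as rebinding and the off-rate as unresolved.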